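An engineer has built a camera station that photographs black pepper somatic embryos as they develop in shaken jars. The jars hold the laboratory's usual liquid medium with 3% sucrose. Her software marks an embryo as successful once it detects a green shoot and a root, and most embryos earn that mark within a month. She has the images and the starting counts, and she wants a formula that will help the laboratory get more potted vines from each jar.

The natural first move is to maximize the fraction marked successful. To see why that fails, follow N embryos. A fraction c become plantlets, which is what the camera records. Of those, a fraction q have sturdy taproots and survive with probability a, while the rest survive with a lower probability b. Therefore:

Established plants = N × c × [q × a + (1 − q) × b].

Detecting any root measures c but misses q, and in black pepper q depends largely on the conversion sugar. Sucrose gives respectable conversion with weak roots, so expect roughly half the plantlets to die in pots. Glucose gives thick, branched taproots and few losses.

Accordingly, substitute 30 g/L glucose for all the sucrose, using hormone-free liquid Schenk and Hildebrandt medium. Refresh it after 15 days and pot well-rooted plantlets directly at about 30 days. Have the software record root width and branching, and score glassiness by eye.

Support for this comes from a single laboratory. Calibrate it with three or more jars of each sugar, counting survivors after hardening and dividing by N.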